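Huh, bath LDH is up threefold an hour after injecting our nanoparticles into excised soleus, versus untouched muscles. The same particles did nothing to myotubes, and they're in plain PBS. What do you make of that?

My bet is injection damage. Puncturing and distending a soleus releases LDH, and neither your untouched muscles nor the myotubes experienced that.

Inject the opposite soleus with the same volume of PBS at the same rate, and add a few needle-only muscles. Sample the bath before injection and at 10, 30 and 60 minutes. A similar early rise with PBS points to delivery, so switch to a fine glass pipette and a smaller, slower injection, around 0.2 µL for a mouse.

If particles exceed PBS, toxicity becomes plausible and deserves a dose series. First spike them into a known LDH sample to exclude assay interference.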